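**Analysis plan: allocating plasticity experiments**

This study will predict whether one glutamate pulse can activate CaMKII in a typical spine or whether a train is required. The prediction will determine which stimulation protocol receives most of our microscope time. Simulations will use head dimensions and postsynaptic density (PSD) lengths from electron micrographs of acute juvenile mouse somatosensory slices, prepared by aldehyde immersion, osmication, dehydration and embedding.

Every simulation will be run as a pair, one with measured heads and one with head length and diameter multiplied by 1.22 and volume by 1.81, assuming uniform head scaling. PSDs will be identical in both.

This is necessary because heads in such slices are approximately one-fifth narrower than after high-pressure freezing, whereas PSD lengths do not measurably differ. Raw geometry alone could favour the single pulse by putting the same calcium influx into a smaller space.

If the pair selects one protocol, we will adopt it and report raw values. Otherwise, because laboratories' results are mixed, we will compare fixed and frozen halves of tissue from several of our mice, measured blind. If per-animal ratios of median head area shift consistently, we will fit an area multiplier k by minimizing χ², then rerun with √k for linear head dimensions and its cube for volume.

Calibration aligns the preparations without showing which is closer to life. If raw and calibrated predictions still disagree, we will report both and divide microscope time between the protocols.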